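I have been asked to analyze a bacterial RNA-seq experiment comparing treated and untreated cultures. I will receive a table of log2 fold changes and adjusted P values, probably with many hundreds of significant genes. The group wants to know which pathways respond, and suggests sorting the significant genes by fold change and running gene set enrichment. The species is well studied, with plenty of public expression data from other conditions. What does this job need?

Some bacterial genes vary much more across conditions than others, and among significant genes, those show larger fold changes. This holds in E. coli, B. subtilis, P. aeruginosa and M. tuberculosis. In the last, it tilts enrichment toward habitually variable pathways. Elsewhere that consequence needs checking, so I need a measure of each gene's general variability, its transcriptional plasticity (TP).

I'll collect several hundred diverse samples of our species. After dropping genes under 150 bp or never expressed, I'll normalize by trimmed mean of M-values and calculate reads per kilobase per million (RPKM). Next I'll remove genes unexpressed in over 1% of samples or in the lowest 1% for Shannon diversity of RPKM, and samples with over 5% of genes unexpressed. On log2(RPKM + 1), I'll fit gene standard deviations against means by LOESS (span 0.7, degree 1). TP is the residual plus the average fitted value.

The deciding check is the Spearman correlation between TP and absolute log2 fold change (LFC) among our genes with adjusted P < 0.05. Without a positive trend, or enough genes for a stable fit, the usual ranking stands alone.

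Otherwise, I'll fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1), separately for upregulated and downregulated genes. Each gene scores sign(LFC) × (10^e + 10^m), where e is its residual and m is its direction's mean fitted value. I must state that formula, because 10^(e+m) gives different enrichment weights. The correlation should now be near zero, which verifies only my computation. If it isn't, I'll try another span.

Finally, I'll run preranked enrichment on the scores and on the same genes' LFC, labeling pathways gained, lost or consistent at adjusted P < 0.1. Adjustment isn't known to be more accurate, so the group will get both lists, with gained pathways marked for independent confirmation and lost ones kept in play.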